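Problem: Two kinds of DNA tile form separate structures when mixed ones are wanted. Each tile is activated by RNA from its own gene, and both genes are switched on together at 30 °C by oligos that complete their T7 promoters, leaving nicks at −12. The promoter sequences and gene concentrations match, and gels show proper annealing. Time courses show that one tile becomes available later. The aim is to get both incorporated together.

Check which strand is nicked in each promoter first. A non-template nick at −12 roughly doubles the response time, while a template nick behaves nearly like intact DNA, so identical promoter sequences can release tiles at different times. If the late gene has a split non-template strand, rebuild it with that strand continuous and have its activator complete the template strand. Extra polymerase acts on both genes and should not be expected to close the gap. The penalty is only roughly known, so confirm that the half-response times now match before repeating the assembly.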